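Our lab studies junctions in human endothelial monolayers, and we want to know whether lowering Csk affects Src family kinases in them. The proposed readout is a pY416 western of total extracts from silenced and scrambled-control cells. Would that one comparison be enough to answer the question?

Total pY416 can stay nearly constant while the portion associated with surface proteins grows. This happens after Csk knockdown in cultured embryonic mouse cortical neurons. Whether it extends to endothelium needs testing, so begin with a pilot of several matched pairs.

Biotinylate the intact monolayers in the cold with sulfo-NHS-biotin, then quench with glycine. Extract with 1% Triton X-100 plus protease and phosphatase inhibitors, avoiding SDS because it would separate the kinases from their tagged partners. Hold back an input aliquot and pass the remainder over streptavidin-Sepharose. Probe both fractions for pY416 on a single membrane, with identical labeling, capture and loaded proportions for every sample. Record both intensities along with bound divided by input.

Once you have verified Csk depletion and a bound signal above that of unbiotinylated cells, let the pilot decide. A bound signal that climbs over a nearly steady input means you need both fractions. No rise in either means no detectable change, although kinase that escapes capture could still change locally. If the two climb about equally, go ahead with total extracts.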